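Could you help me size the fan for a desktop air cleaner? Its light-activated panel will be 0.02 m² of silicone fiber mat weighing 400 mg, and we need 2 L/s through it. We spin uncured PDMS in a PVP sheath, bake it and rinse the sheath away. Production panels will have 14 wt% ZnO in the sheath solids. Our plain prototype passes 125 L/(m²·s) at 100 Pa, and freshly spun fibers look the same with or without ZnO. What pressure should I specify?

Hold the fan order until you have changed how the ZnO goes in. Your prototype suggests about 80 Pa, but panels spun with ZnO against uncured PDMS can turn into continuous films during rinsing, and no desktop fan would push useful air through them. The fresh fibers look alike because the sheath supports both kinds. Even a panel that ends up with only about 1 wt% oxide can be sealed.

Here is the plan I would follow.

1. Build the open network first. Spin ZnO-free panels onto mesh heated to 100 °C, bake for 24 hours at the same temperature, and wash in ethanol three times.
2. Prepare ZnO in isopropanol at 0.1–0.35 mg/mL, with enough to provide approximately 4–14% of panel mass. The liquid needed is the powder mass over the concentration. At 12%, your panel takes 48 mg, or 160 mL at 0.3 mg/mL.
3. Immerse the mesh-backed panel and graft for two hours under 365 nm light at 5 mW/cm². Finish by rinsing and drying. Airflow usually changes little with this treatment.
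4. Inspect finished panels for fusion and measure their flow at several pressures, alongside several untreated panels. One prototype cannot represent the large scatter between mats, and experience with this route is limited to one material system.
5. Among panels that pass air, select the lightest loading with sufficient activity over an equally irradiated blank. Do this after the flow test, because sealed panels can be highly active.
6. Measure particle capture to decide how many layers you need. Alcohol discharges the fibers, and one layer may let about a third of submicron particles through.
7. Size the fan from the final stack. You need 2 ÷ 0.02 = 100 L/(m²·s), so read off the pressure at that flow and add allowances for the housing and for panel variation.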